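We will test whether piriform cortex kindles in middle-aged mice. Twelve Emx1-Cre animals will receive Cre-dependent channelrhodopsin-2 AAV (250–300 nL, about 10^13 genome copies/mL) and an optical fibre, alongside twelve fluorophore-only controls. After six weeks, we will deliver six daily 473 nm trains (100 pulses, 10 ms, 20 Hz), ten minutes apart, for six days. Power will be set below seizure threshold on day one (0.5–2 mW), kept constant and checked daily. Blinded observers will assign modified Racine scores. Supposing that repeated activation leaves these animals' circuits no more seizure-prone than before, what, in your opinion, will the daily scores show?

Kindling appears as a growing response to an unchanged stimulus. Here the light is set below seizure threshold on day one, so scores can climb only if the threshold falls or the effective stimulus strengthens. The supposition excludes the first. The second could happen if channelrhodopsin were still accumulating, but expression should be near its plateau after six weeks, leaving little room for change over six further days. Daily power checks cover drift in light delivery, and ten minutes between five-second trains allows the opsin to recover fully.

The light will still drive piriform neurons, so the opsin animals may sniff or pause briefly during a train. Blinded observers might occasionally give such behaviour a low score, but it should not become more frequent or severe.

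The daily scores should therefore stay at or near zero from day one to day six, with no progression to forelimb clonus, rearing or falling, and with essentially the same flat course in the channelrhodopsin and fluorophore-only groups.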